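Why might an active substance seem to do nothing? Today I read that platelet lysate in culture medium can stimulate interferon signalling in glioblastoma cells. Nobody knows the ingredient, but the controls start out switched on, and test compounds probably look weaker for it.

I also read that maltose-binding protein, which clamps shut on maltose, can ignore the sugar when purified from mammalian cells. It has probably closed on a host molecule already. Both baselines have apparently received the treatment in advance.

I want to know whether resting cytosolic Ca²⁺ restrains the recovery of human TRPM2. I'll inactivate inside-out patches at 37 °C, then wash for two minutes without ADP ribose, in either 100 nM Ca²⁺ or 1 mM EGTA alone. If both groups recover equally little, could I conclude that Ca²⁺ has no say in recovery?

My 100 nM is the added maltose, and my EGTA control is the lysate medium, bringing about 1 nM Ca²⁺ of its own. If that already saturates the inactivated state, a hundredfold more changes nothing, and I'd dismiss the very factor preventing recovery.

So I couldn't conclude that. Inactivated human TRPM2 probably does trap Ca²⁺ this tightly, since it fails to recover in EGTA but recovers partly at low picomolar levels. I'll add a baseline wash of 10 mM CDTA at pH 7.1, without Mg²⁺ or ADP ribose. On each patch I'll apply the test wash, then CDTA for equally long, probing for 1–2 s after each, and judge the effect of 100 nM against the CDTA response.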